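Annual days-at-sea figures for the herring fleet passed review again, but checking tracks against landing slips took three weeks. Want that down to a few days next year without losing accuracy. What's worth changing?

Automate the matching and review only the exceptions, since most of those weeks probably go on trips that agree.

1. Get slips electronically, with one vessel identifier shared with the tracks.
2. Script a match from each slip to that vessel's latest port arrival, starting with a 24-hour window, or 48 if slips carry only dates. Allow several slips per trip.
3. Flag unmatched slips, trips without landings, overlaps, unusual durations and tracking gaps near port.
4. Check those by hand, plus a random 5% of clean matches.
5. Run it monthly, while skippers still remember their trips.

If gaps near port are common, script those too, since they can hide port calls. Split where distance, speed and a slip indicate a stop, adding travel time to and from the dock.

First, test the script against this year's approved figures, vessel by vessel, and show the reviewers the comparison. Keep manual corrections in a separate file so they survive reruns.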